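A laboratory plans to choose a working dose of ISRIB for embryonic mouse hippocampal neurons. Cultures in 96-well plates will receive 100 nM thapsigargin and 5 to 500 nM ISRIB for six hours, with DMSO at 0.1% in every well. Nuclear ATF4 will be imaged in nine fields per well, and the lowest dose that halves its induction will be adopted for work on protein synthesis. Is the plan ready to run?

Solvent effects often confound a dilution series, but here DMSO is constant throughout.

The weaker point is that a dose for one effect will be chosen by measuring another. Two responses can share an upstream regulator and still differ in how readily a drug reverses them, and their agreement in one cell type doesn't guarantee agreement in the next. Titrating against the more stubborn response overstates the dose needed, or finds no effective dose at all.

ATF4 could be such a response. In rat cortical neurons under this stress, 500 nM ISRIB can leave it nearly intact while partly restoring translation, although it suppresses ATF4 in HEK293 cells and neighbouring non-neuronal cells. The cause is unknown and reports are mixed, so for mouse hippocampal neurons this is only a suspicion. If it holds, no well will meet the criterion, and useful doses will be rejected.

The plan therefore needs a pilot, because ATF4 alone cannot be trusted to report ISRIB activity in neurons. Compare vehicle, thapsigargin, thapsigargin with 500 nM ISRIB, and thapsigargin with 2 µM GSK2606414, a PERK inhibitor that should show whether ATF4 can be lowered. Score ATF4 separately in MAP2-positive and MAP2-negative cells. In sister wells, label at five hours with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, with a cycloheximide control, and detect it by click chemistry. If neuronal translation recovers while ATF4 barely moves, run the dose series with translation as its readout.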